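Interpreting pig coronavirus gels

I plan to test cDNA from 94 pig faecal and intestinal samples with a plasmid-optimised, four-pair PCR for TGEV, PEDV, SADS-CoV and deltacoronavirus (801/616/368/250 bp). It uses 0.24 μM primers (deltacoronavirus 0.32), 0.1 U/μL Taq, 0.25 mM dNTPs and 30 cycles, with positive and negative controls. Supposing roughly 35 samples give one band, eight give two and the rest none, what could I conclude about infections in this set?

If these gels misled you despite good controls, the likeliest error would be a missing band, so I would work backwards from there.

One route is competition, with an abundant virus suppressing a scarce one in a way that balanced plasmid controls would not show. However, each target has its own primers, your Taq is generous, the dNTPs are adequate, and 30 cycles limits time spent at plateau. Optimisation should also have exposed serious primer interference. A weak second target could be lost, but overturning the predominance of single detections would require hidden partners in at least 14 of your 35 single-band samples. That seems unlikely, although a few misses are plausible.

The other route lies before the PCR. Plasmid controls cannot see RNA degradation, poor reverse transcription or faecal inhibitors in individual samples. Yet 43 positives would argue against general failure, and actively infected pigs usually shed abundant viral RNA. Losses should mainly affect weak positives.

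You could reasonably conclude that about 46% of samples (43/94) contain detectable RNA from at least one target virus, with 37% (35/94) showing one and 8.5% (8/94) showing two, consistent with co-infection. Band sizes identify the viruses: 801 bp is TGEV, 616 PEDV, 368 SADS-CoV and 250 deltacoronavirus. Report the other 51 as not detected for these four. These are detection rates for this set, and may slightly understate low-level infection. Separate reactions on a subset would measure that shortfall, but I would expect much the same picture.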